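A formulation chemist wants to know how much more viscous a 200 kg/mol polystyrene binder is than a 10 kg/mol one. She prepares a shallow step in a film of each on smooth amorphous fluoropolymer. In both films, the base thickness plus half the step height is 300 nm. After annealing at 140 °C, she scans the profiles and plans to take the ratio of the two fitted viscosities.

**1. Does using the same substrate make its effect cancel?**

No, because the slip length b depends on chain length. It is about 30 nm for the short binder. Above roughly 100 kg/mol, it plateaus near 300–350 nm, even in slow levelling. That scale comes from monomer size a times the monomers between entanglements, Ne. With the matched constants for this system, the plateau is aNe/n = 0.3 nm × 517/0.45 ≈ 345 nm, where n describes chain adsorption.

**2. How wrong would a ratio from no-slip fits be?**

Each viscosity comes out divided by F ≈ 1 + 3b/h₀. With h₀ = 300 nm, F is about 1.3 for the short binder and 4.3 for the long one. Her ratio would be roughly three times too small.

**3. How should she measure it?**

She should anneal an identical film of each binder on bare silicon alongside, and take the viscosities from those with b = 0. Fixing these lets her fit b alone on the coating. Without that reference, a good fit cannot reliably separate slip from lower viscosity.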